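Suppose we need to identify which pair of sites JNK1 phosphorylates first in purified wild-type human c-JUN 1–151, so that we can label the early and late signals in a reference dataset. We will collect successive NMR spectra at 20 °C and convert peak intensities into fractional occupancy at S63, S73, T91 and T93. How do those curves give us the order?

If unmodified sites are consumed at an approximately constant fractional rate k, occupancy is f(t) = 1 − exp(−kt), giving a half-time of ln(2)/k. Shorter half-times therefore identify earlier sites.

Trouble arises when that ranking is attributed to docking distance to predict rearranged proteins. In purified c-JUN, local sequence dominates downstream, though labs differ and a redesign warrants a segment-exchange check.

Here nothing is being moved, and the ranking holds whatever causes it. Fit the four curves, expect S63 and S73 to lead, and label the pair with the shorter half-times as early.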